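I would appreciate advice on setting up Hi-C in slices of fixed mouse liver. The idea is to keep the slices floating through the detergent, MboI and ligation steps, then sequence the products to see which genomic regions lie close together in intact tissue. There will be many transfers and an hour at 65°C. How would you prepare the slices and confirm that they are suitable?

The usual choice would be sturdy slices of around 50 µm, but those leave the chromatin poorly cut by MboI, which works badly in this preparation above about 10 µm. Micrococcal nuclease digests thick slices regardless, so it cannot confirm suitability. Use your own MboI digest for that, de-crosslinked and run on a gel next to undigested DNA. Thin slices will tolerate both the transfers and the hot SDS. Give small blocks 4 h in 1% paraformaldehyde at 17°C, quench with glycine, and set the vibratome to 8–10 µm.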